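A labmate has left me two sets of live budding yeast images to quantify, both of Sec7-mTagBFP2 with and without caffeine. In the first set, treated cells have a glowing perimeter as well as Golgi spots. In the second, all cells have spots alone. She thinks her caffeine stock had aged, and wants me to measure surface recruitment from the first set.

Before blaming the stock, I should suspect the fluorophore. Fusions to mTagBFP2 often light up the yeast plasma membrane spuriously and intermittently, which could explain both sets. Untagged cells and a membrane marker would not expose this. We need the same construct with GFP instead, imaged alongside hers, with and without caffeine, on at least three different days. I will count ringed cells as a fraction for every day, discarding none. Recruitment is credible only if GFP repeatedly shows it too. A perimeter seen solely in blue is probably the tag's doing.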